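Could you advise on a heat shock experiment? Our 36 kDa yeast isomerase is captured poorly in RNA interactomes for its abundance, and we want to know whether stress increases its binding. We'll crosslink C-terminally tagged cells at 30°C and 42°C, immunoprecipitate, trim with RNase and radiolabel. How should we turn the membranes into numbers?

You'll be choosing where signal is allowed to count, and boundaries drawn from expectation omit whatever real signal lies beyond them. Geneticists meet this when scoring parent-specific DNA methylation: catalogued regions can exclude most of the informative sites, so a loss is understated.

Your tempting boundary is a box at 36 kDa. If heat increases a rare binding form that migrates elsewhere, you would report no response. Such forms are sparsely documented, but weak capture is compatible with one.

Image the entire membrane, including untagged and no-UV lanes, then blot it for the tag, exposing long enough to see faint species. Pair radioactive and tagged bands at any size. At each temperature, calculate background-subtracted label over unsaturated tag signal for each species, and estimate its share from the input. Don't read an unlabeled main band as inactive, since labeling efficiency can differ.

An extra band could also arise after lysis, even if the no-UV lane has it. Before calling it a stress-induced subpopulation, particularly if it runs fast, test whether lysate incubation strengthens it or protease inhibitors weaken it.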